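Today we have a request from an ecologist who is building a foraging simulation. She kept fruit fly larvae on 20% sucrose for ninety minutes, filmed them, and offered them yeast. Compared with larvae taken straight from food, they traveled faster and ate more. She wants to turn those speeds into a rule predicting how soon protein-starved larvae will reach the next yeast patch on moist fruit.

A rule fitted straight to those speeds could give her hungry virtual larvae the behavior of thirsty ones, and every arrival time would inherit the error. Work out the concentration with me. Two hundred grams per liter over 342 grams per mole is 0.58 molar. That draws water from larvae, and they drink about twice as much afterward. Yes, they want yeast, but that does not establish what makes them hurry.

Here is what she should do. First, she sets up standard food, sucrose alone and water-soaked paper for equal times. Ninety minutes will do, as deaths begin beyond five hours on this sugar. Both deprived groups should crawl faster and straighter, so tracks cannot identify the need.

Second, she measures drinking and yeast intake. Both deprived groups should take more yeast, but only the sucrose group more water. Standard food is a poor test here, because sugar-fed larvae lose interest in sugar.

Third, and please underline this, she gives sucrose-treated larvae fifteen minutes on plain water and compares them with fed larvae and those remaining on sucrose. Expect roughly normal crawling, with no protein supplied! Such recovery implicates water balance, and only the leftover difference is a candidate for nutrition. She retests appetite separately and keeps rinses quick and uniform to avoid accidental rehydration. For the starved group, whose speed thirst does not explain, the rescue is fifteen minutes of food.

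Fourth, she adds 20% sucrose to complete food. Normal yeast intake there links the appetite to missing protein.

Fifth, she tries a non-nutritive solute such as sucralose at similar osmolarity. Faster crawling is only supporting evidence, since those larvae are starving too.

All this infers dehydration indirectly, and blood glucose also rises, so sugar or protein may still contribute. The rescue is established for baseline crawling, so she must repeat it for patch finding before fitting her rule.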